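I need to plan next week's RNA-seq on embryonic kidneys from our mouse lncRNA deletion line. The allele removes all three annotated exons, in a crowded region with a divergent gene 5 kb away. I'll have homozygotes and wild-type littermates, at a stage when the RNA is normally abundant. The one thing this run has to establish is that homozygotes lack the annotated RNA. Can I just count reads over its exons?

The crowded region makes me think of Hotair. With two of its exons deleted in mice, transcripts run beyond their usual ends, and one gets as far as the divergent gene Hoxc11. That matters when someone takes a neighbor's altered count as evidence of lost regulation. For such a claim, I would need coverage on each strand across the whole region.

But my claim concerns only the annotated RNA. Whether surrounding transcripts stop normally or continue across the junction, none can contain exons that are missing from the chromosome. My answer is the same either way, so exon counts will do.

I'll count uniquely mapped reads over the three exons in every sample. The wild types should give a clear signal, showing that I collected tissue that expresses the RNA. I'll also confirm that the mutant libraries have comparable depth and normal housekeeping counts, so that a zero means something. If those exons are empty in the homozygotes, I'll record that the annotated RNA is absent and sign off on the validation.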